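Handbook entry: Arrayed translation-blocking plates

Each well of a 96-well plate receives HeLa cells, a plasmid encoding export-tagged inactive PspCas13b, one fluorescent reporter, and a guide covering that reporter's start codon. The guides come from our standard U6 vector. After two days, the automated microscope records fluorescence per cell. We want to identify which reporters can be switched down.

Reclone the guides before plating.

1. Replace U6 with the human U1 promoter. U6 guides stay mostly nuclear despite the protein's export tag, so blocking can be weak or absent. U1 guides are capped and exported.
2. Begin the transcript with adenosine, which works best.
3. Replace the whole snRNA body with your guide, omitting stem-loop 4 and the Sm site, since the latter triggers nuclear re-import.
4. Retain the native downstream region and 3′ box for end processing.
5. Compare promoters with identical protein and spacers, each against its own non-targeting control, because gains vary.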